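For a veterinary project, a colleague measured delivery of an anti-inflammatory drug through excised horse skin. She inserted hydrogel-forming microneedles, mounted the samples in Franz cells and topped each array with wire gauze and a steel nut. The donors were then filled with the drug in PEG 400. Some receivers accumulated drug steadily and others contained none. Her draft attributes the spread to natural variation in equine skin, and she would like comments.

The empty receivers may reflect the mounting. Weighted gauze can allow needles to back out before absorbing tissue water, and PEG 400 will not appreciably swell them. She should rerun with a rigid open grid clamped between the chambers, above a roughly 0.5 mm spacer that gives the inserted array room to expand, and add the liquid last. Horse skin is outside the limited evidence for this arrangement, so the gap needs piloting. Before blaming the tissue for any zero, she should confirm that the needles ended up swollen and still lodged in it.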